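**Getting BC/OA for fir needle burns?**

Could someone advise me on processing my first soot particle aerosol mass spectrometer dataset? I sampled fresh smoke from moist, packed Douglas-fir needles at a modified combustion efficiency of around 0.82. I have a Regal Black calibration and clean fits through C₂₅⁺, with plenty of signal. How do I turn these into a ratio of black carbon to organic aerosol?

**Best answer:** Use C₁⁺–C₄⁺ and nothing heavier. With smoldering fuel, about nine tenths of your cluster signal may be larger ions, probably from organics charring in the laser. C₅⁺ leads that excess, so even C₁⁺–C₅⁺ reads high, and subtracting laser-off data won't help.

Constrain C₁⁺ from C₃⁺ with your Regal Black ratio, and redo the relative ionization efficiency for four ions. Divide their nitrate-equivalent sum by that efficiency and by collection efficiency, then by simultaneous laser-on organic aerosol. This isn't widely validated, so confirm your ratio with thermal-optical carbon measurements.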